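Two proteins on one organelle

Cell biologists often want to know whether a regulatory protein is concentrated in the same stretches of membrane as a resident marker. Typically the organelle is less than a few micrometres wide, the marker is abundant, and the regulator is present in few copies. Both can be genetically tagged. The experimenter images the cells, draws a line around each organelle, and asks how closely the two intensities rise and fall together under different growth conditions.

Locating a protein takes less signal than measuring its profile. Self-labelling tags mark only some molecules, and STED samples few molecules and photons in each resolved spot. A scarce protein may thus be recognisably on the membrane while its pattern along that membrane is largely accidental. Such noise weakens correlation, and a change in expression can imitate a change in colocalisation.

The remedy is to treat the channels differently. The membrane marker receives HaloTag, which tends to label more densely than SNAP, and is imaged by STED with a permeable dye. The scarce partner is fused to GFP and recorded confocally, before or interleaved with STED. After checking registration, trace the marker, sample both channels along the trace, and calculate Pearson's r. Report it with partner intensity and a circularly shifted baseline, using organelles of similar size.

This arrangement measures co-distribution only at confocal resolution, and low values from dim organelles cannot prove independence. Because its support comes from observed signal quality, test it in the lowest-expressing condition. Dual STED remains appropriate when both partners label densely and reproducibly.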